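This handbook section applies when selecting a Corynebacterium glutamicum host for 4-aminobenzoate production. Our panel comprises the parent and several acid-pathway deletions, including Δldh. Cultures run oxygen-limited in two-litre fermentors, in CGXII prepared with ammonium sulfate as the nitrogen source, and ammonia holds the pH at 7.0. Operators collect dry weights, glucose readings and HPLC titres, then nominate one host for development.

1. Run parent and Δldh in replicate with and without 5 g/L filter-sterilised urea, retaining the ammonium sulfate. Omitting urea can halve mutant growth, which is easily mistaken for an unavoidable redox defect. If only one mutant vessel is free, include urea.
2. Have acid ready, because urea can raise the early pH.
3. Match agitation, aeration and volume, since zero dissolved oxygen does not define oxygen supply.
4. Log ammonia delivery, residual ammonium, organic acids and amino acids. Less acid means less dosed nitrogen. Test urea even when ammonium is ample, because its CO2 may also help.
5. Shortlist by titre divided by dry biomass at a common time, so productive poor growers survive. Check absolute titre, since a strain making almost nothing may not merit rescue.
6. Compare the candidate and parent in fed-batch, both in the medium that restores growth. Decide on titre, yield and volumetric productivity, because the screening ratio tends to overstate the gain.

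Evidence for rescue is narrow and covers only Δldh, so confirm that growth and glucose uptake approach the parent's.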